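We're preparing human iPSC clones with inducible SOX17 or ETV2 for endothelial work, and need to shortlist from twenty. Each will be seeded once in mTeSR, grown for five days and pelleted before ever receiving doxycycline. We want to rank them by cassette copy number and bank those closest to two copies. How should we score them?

Ranking lines after one seeding in one medium does resemble a design that can mislead, because performance under a single routine may reflect the routine. In conversion screens, SOX17 can look weak without replating, and ETV2 can look weak in LaSR basal. Those effects are unexplained, but they require an induced factor and a score that depends on cells changing identity. You have neither, since you are counting integrated DNA in uninduced cells.

Use ordinary droplet digital PCR on genomic DNA from the pellets. Pair an assay for the shared cassette backbone with one for a two-copy reference locus, and include parental DNA and a no-template control. Divide the cassette concentration by the reference concentration, multiply by two, and bank the nearest clones. Your single culture condition is enough.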